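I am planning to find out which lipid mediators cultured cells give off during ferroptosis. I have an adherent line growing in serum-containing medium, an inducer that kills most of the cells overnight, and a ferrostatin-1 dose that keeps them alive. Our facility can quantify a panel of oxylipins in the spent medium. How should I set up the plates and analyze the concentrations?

Most people would start with untreated, induced and ferrostatin-rescued cells, then accept anything that rises and returns to normal. However, ferrostatin-1 can reduce prostaglandin output from healthy cells. If induction quadrupled output and the drug quartered it in any cell, rescue would look perfect with the fourfold effect intact. Use this plan instead.

1. Plate vehicle (V), inducer (I), ferrostatin-1 alone (F), both compounds (IF), and medium without cells (M) in each independent repeat. Match serum and incubation time, and record cell numbers and death.

2. Estimate basal suppression from F/V. It is known in mouse fibroblasts, but its size in your line needs measuring. If it is negligible, the ordinary reading of rescue stands.

3. Make the decisive comparison, I/V against IF/F, using the induction-by-inhibitor interaction in a two-way ANOVA on log concentrations. An IF/F near one and clearly below I/V shows blockade beyond the basal effect. Similar ratios leave dependence unsettled. Give confidence intervals and absolute concentrations, and confirm that F is above the quantification limit.

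4. Call a mediator released only if I exceeds both V and M. Living cells consume oxylipins from the medium, so many apparent hits may just be leftovers that dead cells failed to remove.

5. Confirm with another inducer and a genetic rescue, such as FSP1 overexpression with its own uninduced baseline. Assay the mediator, because Ptgs2 mRNA cannot demonstrate release. Both rescues stop peroxidation and death together, so neither proves that death is required.

To claim specificity, also trigger other death pathways without TNF, which can itself raise PGE2. If you later transfer medium to macrophages, include F, which alone can enhance stimulated IL-6 secretion. For any run lacking F, describe the concentrations and state that suppression of basal production was not excluded.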